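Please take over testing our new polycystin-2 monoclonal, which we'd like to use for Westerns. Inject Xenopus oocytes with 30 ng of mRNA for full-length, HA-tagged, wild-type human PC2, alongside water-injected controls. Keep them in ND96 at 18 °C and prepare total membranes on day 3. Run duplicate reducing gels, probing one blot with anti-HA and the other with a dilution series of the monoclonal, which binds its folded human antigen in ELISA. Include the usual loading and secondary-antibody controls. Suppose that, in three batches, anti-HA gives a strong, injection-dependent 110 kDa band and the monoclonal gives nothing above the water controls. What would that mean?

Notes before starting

Before blaming the antibody, I need to be satisfied that its target was on the blot. Oocytes can express foreign channels poorly, and PC2 tends to stay in the endoplasmic reticulum, but total membranes include that compartment. PC2 can also aggregate when heated in SDS. A strong, injection-dependent HA band at 110 kDa in three batches answers all of this, because plenty of protein of the expected size entered the gel and transferred.

Might the oocyte product lack the epitope? It is full-length, wild-type and human, matching the species of the ELISA antigen. Frog glycosylation could differ, and a tag could disturb an epitope at the very end of the chain, but both explanations require an unusual binding site that nothing here points to. Endogenous frog PC2 might contribute background in the water controls, yet it should hardly conceal a large excess of human protein.

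Detection is the other place a false negative could arise. The HA blot doesn't vouch for the monoclonal's secondary if the primaries differ in species or class, but matching that reagent is part of the routine setup and controls. The dilution series makes a badly chosen concentration unlikely, and ELISA binding shows that the antibody is active. Anti-HA may simply be more sensitive, though an antibody that misses this much overexpressed PC2 would be of little use on ordinary lysates.

That leaves the state of the antigen. The ELISA presents it folded, whereas SDS and reducing agent unfold it and break its disulfides. A monoclonal recognising residues brought together by folding would lose its only binding site, giving exactly this pattern.

I would report, with high confidence, that the monoclonal is unsuitable for Westerns under these reducing, denaturing conditions. A conformational epitope is the likeliest explanation, although the blots don't prove that mechanism or rule out uses with native protein. I'll run the test as written and, given that outcome, stop at three batches.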